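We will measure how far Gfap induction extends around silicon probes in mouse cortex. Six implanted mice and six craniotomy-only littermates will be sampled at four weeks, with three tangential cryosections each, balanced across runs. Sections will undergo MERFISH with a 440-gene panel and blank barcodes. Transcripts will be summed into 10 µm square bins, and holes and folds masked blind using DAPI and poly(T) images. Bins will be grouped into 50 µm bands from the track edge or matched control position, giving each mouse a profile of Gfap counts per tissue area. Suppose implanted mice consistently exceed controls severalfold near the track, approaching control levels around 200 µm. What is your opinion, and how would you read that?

Let's ask what, apart from induction, could put extra Gfap counts beside a probe track. The craniotomy itself can activate astrocytes, but the littermates share that surgery. Blood breakdown products and lipofuscin in macrophages can fluoresce around an implant. However, persistent fluorescence is unlikely to reproduce a specific on-and-off barcode, and the blank barcodes give us a local readout of false calls.

Removing the probe and sectioning can tear tissue or carry away the innermost cells. Masking holes and folds, then dividing by the remaining area, deals with most of that. Losing an adherent rim could shift our origin slightly, but we are explicitly measuring from the track edge in 50 µm bands. Reactive astrocytes also change shape and carry Gfap RNA into their processes, which would complicate assigning transcripts to cells. Our square bins avoid that assignment altogether.

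The fluorescent labels deserve a closer look, because Gfap can become abundant enough for neighbouring spots to overlap and fail decoding. That would mainly lower counts where expression is strongest, flattening the peak beside the track. It would hardly create a severalfold excess, and it should matter least in the outer bands, where we judge the extent. More astrocytes or compacted tissue could also contribute near the probe, but counts per area make no claim about induction per cell, and compaction alone is an unlikely explanation for so large and broad a rise.

None of these risks seems likely to overturn the result, so I would go ahead as planned. With consistent profiles across six implanted mice, we can be fairly confident that Gfap transcript density is raised around the probes at four weeks and approaches craniotomy-only levels roughly 200 µm from the track edge, at the depths sampled. That distance describes a gradual decline, resolved to about one band.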